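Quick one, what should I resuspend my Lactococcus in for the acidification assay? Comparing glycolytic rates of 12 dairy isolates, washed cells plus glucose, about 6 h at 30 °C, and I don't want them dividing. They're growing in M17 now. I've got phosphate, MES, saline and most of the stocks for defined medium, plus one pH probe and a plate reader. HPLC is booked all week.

Use 50 mM MES adjusted to pH 6.5 with KOH, plus 5 mM potassium phosphate and 2 mM magnesium sulfate. Lactococcus cannot divide without amino acids, and with one probe, I would follow acidification in the plate reader using an indicator.

1. Harvest all isolates in late exponential phase from M17 with glucose, so they are adapted to the assay sugar.
2. Wash twice in saline and once in assay buffer, because M17 is heavily buffered.
3. Set up triplicate 200 µL wells at a matched OD600 of about 1, with roughly 50 µM bromocresol purple. Include no-glucose and no-cell controls.
4. Warm to 30 °C, add glucose to 25 mM, seal, and read every five minutes at 590 nm, using 750 nm to correct for turbidity.
5. Calibrate with lactic acid additions to the same buffer, checked with your probe, to convert absorbance to acid produced.
6. Compare initial linear rates per OD above about pH 6, since acidity slows glycolysis.

Try two isolates first. If the signal is too small, drop to 20 mM MES, and if it runs too fast, halve the cells. Should rates fade early despite little pH change, use defined medium lacking a required amino acid or several, and confirm that OD stays flat.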